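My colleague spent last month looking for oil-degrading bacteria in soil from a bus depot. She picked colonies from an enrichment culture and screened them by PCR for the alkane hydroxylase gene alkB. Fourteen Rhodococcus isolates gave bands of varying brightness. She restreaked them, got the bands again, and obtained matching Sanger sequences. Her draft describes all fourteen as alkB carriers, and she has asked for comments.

Calling all fourteen carriers could credit some with their neighbors' DNA. Trace template can outlast repeated restreaking and still give a perfect sequence.

She should run qPCR for alkB and a single-copy chromosomal gene, using quantified standards, and divide target copies by reference copies. Roughly one or more supports carriage, whereas about 0.001 or less is a trace signal. Anything between calls for testing several colonies. These guides are not validated for alkB, so she should sequence representative genomes, expecting the gene within recognizable flanks at about chromosomal depth or higher.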